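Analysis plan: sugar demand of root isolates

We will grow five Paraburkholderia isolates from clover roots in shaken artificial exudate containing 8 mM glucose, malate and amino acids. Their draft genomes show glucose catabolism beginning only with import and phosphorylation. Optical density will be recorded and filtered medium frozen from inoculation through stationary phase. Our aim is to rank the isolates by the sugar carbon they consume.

We will assay every filtrate, and sterile medium, for glucose, gluconate and 2-ketogluconate. With their sum S in mM, isolates will be ranked by 6 × [S(0) − S(t)] mmol carbon/L.

Glucose loss gives only an upper bound, because cells can oxidize most of their glucose to extracellular gluconate, which keeps all six carbons, and consume it later. Burkholderia can do this without an annotated glucose dehydrogenase, so our annotations exempt no isolate. That evidence is narrow, and our own time courses will show whether these products are negligible here.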